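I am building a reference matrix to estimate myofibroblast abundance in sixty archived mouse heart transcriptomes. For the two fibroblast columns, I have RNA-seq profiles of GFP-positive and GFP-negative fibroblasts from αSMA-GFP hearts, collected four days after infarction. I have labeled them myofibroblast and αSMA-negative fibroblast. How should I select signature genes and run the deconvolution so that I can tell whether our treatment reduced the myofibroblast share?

Early after infarction, a GFP-negative fibroblast may well contain αSMA. At day 4, the reporter can overlook around 80% of protein-positive cells while its green fraction remains about 90% pure. Your negative reference may therefore carry much of the myofibroblast program, causing deconvolution to underestimate myofibroblasts.

Evidence across reporter lines is lacking, so check yours before selecting genes. Co-stain fresh day 4 fibroblasts for GFP and αSMA, using your original gates and matched staining controls. Reasonable targets are over 90% agreement in each direction and under 10% αSMA-positive cells in the dark gate.

If it fails, rebuild both references by sorting fixed cells on αSMA antibody, removing green cells from the negative group and piloting RNA recovery. Alternatively, validate a day 10 GFP sort, when agreement should be high, provided that stage suits your archive. Subtracting the contamination computationally is unsafe because early green cells may not represent the missed ones.

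Verify that the negative fraction is depleted of αSMA and Acta2. Then select differential genes, test the matrix on known mixtures, and analyze your archive.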